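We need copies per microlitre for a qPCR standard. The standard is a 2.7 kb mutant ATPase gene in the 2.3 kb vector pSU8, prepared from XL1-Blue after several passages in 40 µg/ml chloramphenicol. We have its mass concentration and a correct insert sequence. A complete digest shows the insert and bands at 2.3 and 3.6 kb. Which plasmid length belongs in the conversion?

The length follows from what the culture selected. XL1-Blue contains IS10, which can insert just upstream of cat. When the cloned gene is burdensome, 25 to 40 µg/ml chloramphenicol can favour these plasmids, probably through increased resistance. Each keeps its insert and gains 1.3 kb of backbone.

If a fraction f is enlarged, the mean length in base pairs is:

L = 5000(1 − f) + 6300f = 5000 + 1300f.

Staining tracks mass, so intensities A at 2.3 kb and B at 3.6 kb give:

f = (B/3.6) / (A/2.3 + B/3.6).

For a concentration c in g/µl:

Copies/µl = c × 6.022 × 10²³ / (660L).

Using the map length therefore overstates copies by up to about a quarter. Before correcting, check that your enzymes do not cut IS10, and confirm the element by PCR and sequencing across the cat promoter.

Because f can rise with passage, the better remedy is to remake the standard from an unaffected clone at about 10 µg/ml throughout, provided that suppresses the untransformed host. Dose evidence is scant, so digest the replacement too.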